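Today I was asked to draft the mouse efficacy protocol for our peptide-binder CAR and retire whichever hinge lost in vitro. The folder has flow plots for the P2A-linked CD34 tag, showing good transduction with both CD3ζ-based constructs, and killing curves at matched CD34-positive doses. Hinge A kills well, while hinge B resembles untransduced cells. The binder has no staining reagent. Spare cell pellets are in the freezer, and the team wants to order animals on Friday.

Retiring B assumes its cells actually had a receptor, and I only have evidence that they had CD34. That tag can accumulate while the linked CAR is nearly missing, which would give exactly these curves.

Before choosing, I'll blot equal protein from the pellets and untransduced cells with an antibody to cytoplasmic CD3ζ, looking above the native 16 kDa band. If CAR signal, divided by loading control and CD34-positive fraction, is similar, I can reasonably advance A. If B's band is barely there, its hinge remains untested, and I'll request sequencing and a marker-free retest first.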